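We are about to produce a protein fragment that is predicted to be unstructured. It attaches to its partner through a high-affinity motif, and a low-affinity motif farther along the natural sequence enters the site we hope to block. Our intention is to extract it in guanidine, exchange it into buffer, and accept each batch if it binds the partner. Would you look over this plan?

I would change both the extraction and the acceptance test. Lyse cold with lysozyme and avoid denaturants and heat entirely. Your motifs may depend on local structure to bind at once, and buffer exchange may not restore it.

Then judge batches by displacement of a probe specific to the site you want blocked. The strong motif can sustain binding while concealing most of the damage. With good cooperation, the competition constant should approach the overall dissociation constant.

Evidence across proteins is sparse, so if guanidine proves necessary, compare displacement against a small native batch.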